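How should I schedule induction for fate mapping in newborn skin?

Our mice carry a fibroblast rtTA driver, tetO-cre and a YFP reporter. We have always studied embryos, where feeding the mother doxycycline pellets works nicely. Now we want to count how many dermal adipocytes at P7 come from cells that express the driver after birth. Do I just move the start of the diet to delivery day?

Inject the pups themselves on delivery day with 100 mg/kg doxycycline intraperitoneally, and then keep their mother on 625 mg/kg pellets through P7. She should eat normal food while pregnant. Dissolve the drug at 10 mg/mL in sterile saline and give 10 µL for each gram of pup, using a needle no thicker than 30 gauge. Check that the fluid stays in.

Your embryos received the drug across the placenta. After birth, anything you feed or inject into the mother must travel through milk, which probably delivers too little. Adipocytes whose precursors escaped recombination would be YFP-negative, and you could wrongly assign them to another source.

This advice rests on limited experience in lung, and maternal dosing might be adequate for your skin driver. Try pellets with and without pup injection in separate litters, alongside undosed animals of the same genotype. Judge each route by the proportion of driver-expressing fibroblasts that turn on YFP. Count adipocytes once that coverage is good, remembering that labeling continues all week.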